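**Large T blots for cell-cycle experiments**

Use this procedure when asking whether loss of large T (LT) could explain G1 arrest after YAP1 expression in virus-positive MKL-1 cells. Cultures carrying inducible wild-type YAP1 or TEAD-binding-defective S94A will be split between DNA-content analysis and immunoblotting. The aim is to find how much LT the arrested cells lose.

The customary reference lane is S94A, but this mutant raises LT in MKL-1, making the loss with wild type look too large.

1. Include same-vector inducible GFP, because you need a neutral reference.
2. Give all three lines 2 μg/mL doxycycline so that drug exposure matches. Renew medium and drug on day 3, and blot on day 6.
3. Divide each construct's loading-corrected LT signal by GFP's to separate the fall from the rise.
4. Use S94A to assess TEAD dependence, and take wild type versus GFP as the loss to compare with arrest.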